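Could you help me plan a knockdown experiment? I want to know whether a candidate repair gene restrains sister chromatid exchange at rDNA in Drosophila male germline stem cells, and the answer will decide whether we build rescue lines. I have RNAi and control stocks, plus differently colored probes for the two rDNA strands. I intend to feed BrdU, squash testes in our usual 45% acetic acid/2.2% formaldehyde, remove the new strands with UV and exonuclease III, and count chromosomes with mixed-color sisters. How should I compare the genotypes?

Change the fixative before collecting anything. Even a few minutes in 45% acetic acid can cause hybridization without BrdU, probably because acid-induced breaks let exonuclease III attack either strand. Signal on the wrong sister could create apparent exchanges or hide real ones, so you cannot assume the error cancels between genotypes.

1. Prepare **13% acetic acid/4% formaldehyde** from 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. Include 1 mM EDTA in your solutions, except the exonuclease reaction and the rinse before it.
2. Feed BrdU for 16–18 hours to label one S phase, assuming both stocks cycle about every 12 hours. Keep unlabeled males of each genotype and process them identically.
3. Swell testes in 0.5% sodium citrate for 5–10 minutes, then fix for 4–5 minutes.
4. Squash, freeze in liquid nitrogen, lift the coverslip, dehydrate in ethanol and dry.
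5. Rehydrate, apply RNase A for 15 minutes at 37°C, postfix in 4% formaldehyde/PBS, then dehydrate and dry again.
6. Stain for 15 minutes in 0.5 µg/mL Hoechst 33258 and deliver 5,400 J/m² at 365 nm.
7. Rinse, then digest with 3 U/µL exonuclease III for 15 minutes at 37°C.
8. Wash, give 10 minutes in room-temperature 50% formamide/2× SSC, and dehydrate in cold ethanol.
9. Denature the probes alone, chill them, and hybridize for 16 hours at 37°C.

Inspect the unlabeled slides first. The recipe comes from practical experience and the artifact's size is unmeasured, so these slides are your evidence that it worked. If they show signal, lower the acid until they are blank and spreads remain readable.

Then confirm that unexchanged chromosomes carry the two colors on opposite sisters. Score blind, calculate the fraction of chromosomes with an exchange in each male, and compare genotypes with males as replicates. Base the rescue decision on that difference and its confidence interval.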